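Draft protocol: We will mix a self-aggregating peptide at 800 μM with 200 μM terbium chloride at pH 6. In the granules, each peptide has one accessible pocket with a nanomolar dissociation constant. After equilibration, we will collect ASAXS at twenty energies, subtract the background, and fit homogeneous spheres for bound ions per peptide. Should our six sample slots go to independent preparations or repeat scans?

Comments: Replication is useful only if the total being measured represents the component being reported, since a hidden contributor biases every repeat alike. In excess lanthanide, granules probably accumulate salt that survives background subtraction. A homogeneous fit then overstates binding as much as tenfold or so, and the ratio must come from a peptide phase modelled apart from salt and water.

Such accumulation needs spare metal. Here pockets outnumber ions four to one, at concentrations far above the dissociation constant, so essentially all the terbium is bound. The proposed model is appropriate, and the slots can go toward ordinary variability.

1. Make five independent preparations, and use the sixth slot to rescan one.
2. Subtract the background and fit homogeneous spheres as drafted.
3. Report the mean ratio and its spread across preparations.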